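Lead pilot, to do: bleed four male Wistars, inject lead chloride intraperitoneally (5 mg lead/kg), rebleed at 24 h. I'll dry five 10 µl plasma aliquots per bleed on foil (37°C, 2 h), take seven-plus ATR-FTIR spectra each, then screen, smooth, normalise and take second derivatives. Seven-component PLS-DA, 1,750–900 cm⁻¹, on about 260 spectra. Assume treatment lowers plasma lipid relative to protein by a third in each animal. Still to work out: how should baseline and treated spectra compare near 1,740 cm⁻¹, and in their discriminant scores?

The band near 1,740 cm⁻¹ is the ester carbonyl stretch of triglycerides, cholesteryl esters and phospholipids. Dried plasma is mostly protein, so normalisation effectively expresses this band relative to protein and largely cancels differences in film amount and crystal contact. A one-third fall in the lipid-to-protein ratio should therefore survive processing, provided the esterified lipids share in it. Vector normalisation also includes some lipid signal, but that changes the scale only slightly.

Drying is an error that need not cancel, because lipid and protein can distribute unevenly between rim and centre, and ATR samples only a micrometre or so of the film. To erase the effect, however, treated films would have to be sampled at places about 50% richer in lipid, relative to their bulk, than baseline films. That is unlikely with equal volumes, identical drying and consistent positioning across five aliquots.

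Individual quirks are another concern, since seven components can fit a good deal of detail and 260 spectra represent only four rats. Yet each rat supplies both classes, so stable individual features largely cancel, and the assumed change has the same direction in all four. Differences in starting lipid may cause overlap between animals at this one band, but will not reverse the paired shifts. Holding out whole rats gives the appropriate check on classification accuracy.

Treated spectra should thus show weaker normalised absorbance near 1,740 cm⁻¹, by roughly a third, appearing in the second derivative as a shallower negative trough at about the same position. Baseline and treated scores should form largely separate groups, probably along the first one or two components, with every rat moving the same way and the ester band contributing to the loadings. The sign of the score axis is arbitrary. The separation describes the whole treatment, since distinguishing lead from the injection and earlier bleed would need vehicle-injected rats.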